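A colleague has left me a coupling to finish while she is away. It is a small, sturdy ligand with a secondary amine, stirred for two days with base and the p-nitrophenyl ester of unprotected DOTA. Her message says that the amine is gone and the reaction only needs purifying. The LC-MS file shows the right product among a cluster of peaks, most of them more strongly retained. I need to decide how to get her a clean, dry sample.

My first instinct is to cut out the product peak, but that could throw away good conjugate. With this reagent, the chelator can end up holding one, two or three extra nitrophenyl groups, which would explain the longer retention. I will search her file for amine + 386.18, then for successive additions of 121.02.

If those additions show up, the important job is to stir the untouched, still basic mixture at 70 °C for 3 hours, which should collapse the cluster into product. I will try a drop first, since I have never heated this ligand. If they do not show up, I will leave the heat off.

Afterwards I want to see the adduct ions gone and the product larger. Nitrophenol release will not tell me that, because leftover reagent gives it too. Three hours is only a working figure, so I will extend it with hourly samples if needed, unless degradation starts.

Then I can evaporate, run C18 in water/acetonitrile with 0.1% TFA, and freeze-dry the metal-free, adduct-free fractions of at least 95% purity.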